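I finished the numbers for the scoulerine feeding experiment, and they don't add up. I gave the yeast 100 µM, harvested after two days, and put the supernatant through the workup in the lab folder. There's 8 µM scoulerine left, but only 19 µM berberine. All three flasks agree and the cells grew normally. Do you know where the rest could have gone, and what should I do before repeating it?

My best bet is that much of the missing 73 µM is in the cell pellet or in intermediates you haven't counted. Scoulerine passes through tetrahydrocolumbamine and canadine on its way to berberine, and measuring only the two ends in the supernatant misses a lot. Three matching flasks suggest something systematic, so hold off on repeating it unchanged.

Start with your existing data. If they are full scan LC-MS, look for tetrahydrocolumbamine at m/z 342, canadine at 340, and columbamine or dihydroberberine at 338, using a standard or MS/MS to tell those two apart. Leftover canadine or dihydroberberine means the final oxidation is incomplete. Tetrahydrocolumbamine or columbamine points to limiting canadine synthase, which calls for better aeration, a smaller feed or more enzyme.

I haven't seen the folder's protocol, but if it relies on heating, try longer with more headspace, even if no canadine remains. Canadine disappears long before berberine finishes forming, probably through partly oxidized intermediates, so a few hours may give only a fraction of the attainable product. Reheat capped aliquots of supernatant at 98 °C, sampling at the start and every 12 hours until berberine levels off, which can take 36 hours or more.

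Next, extract the pellets if you kept them, since canadine is fairly lipophilic and berberine accumulates in cells. Bead beat twice in methanol with 0.1% formic acid, pool the extracts, and convert the amounts back to the original culture volume. If the material is there, extract whole broth from now on.

The workup could also be losing product, because berberine sticks to some filters and spent medium can suppress its signal. Spike 20 µM into blank spent medium before and after workup, and compare both with a solvent standard. If only the early spike is low, find the step responsible, starting by centrifuging instead of filtering. If both are low, dilute further or calibrate in spent medium.

Finally, scoulerine is a phenol and can oxidize during incubation or heating. Shake it in cell free medium for two days and measure it before and after workup. If it disappears during incubation, feed smaller portions and protect the flasks from light.

When you repeat, include a strain without the pathway, sample at 0, 6, 24 and 48 hours, and freeze pellets and untreated supernatant. The time zero sample will confirm that 100 µM actually dissolved.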